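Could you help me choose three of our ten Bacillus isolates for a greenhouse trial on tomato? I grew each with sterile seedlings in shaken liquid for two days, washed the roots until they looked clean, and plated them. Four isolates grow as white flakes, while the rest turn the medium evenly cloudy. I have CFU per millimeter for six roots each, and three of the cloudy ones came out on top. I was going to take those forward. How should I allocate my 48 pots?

Counts like yours come from whatever still clings to the root after washing. Flake-forming Bacillus can build thick biofilms that mostly shear off, so washing until clean may have put your strongest colonizers near the bottom. Check the shortlist before filling pots.

Colonize two sets of at least six seedlings per isolate for 48 hours, plus spares. Give every root just two slow dips, leaving attached flakes alone, and photograph the spares before and after. Harvest one set. Place each remaining seedling in fresh medium beside a marked sterile one, with no other inoculum. After 48 hours at about 90 rpm, dip and harvest the new root. Break up clumps before plating, and rank mean log CFU/mm for each assay.

If the rankings conflict and the photographs show heavy shedding, treat direct counts as minimums and favor the isolates that spread best. Then randomize twelve pots to each finalist and twelve to an uninoculated control. Neither assay is known to predict growth promotion, so the pots must settle that.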